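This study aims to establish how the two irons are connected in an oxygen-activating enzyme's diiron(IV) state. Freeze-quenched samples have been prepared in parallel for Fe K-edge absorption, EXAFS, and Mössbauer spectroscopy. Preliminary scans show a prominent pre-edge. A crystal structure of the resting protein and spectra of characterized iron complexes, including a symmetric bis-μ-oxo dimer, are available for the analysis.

Strong pre-edges result from 3d–4p mixing at noncentrosymmetric iron, whether the short bonds responsible are terminal or bridging. Because distortion can lift a closed core's calculated area about fourfold, into the open-core range, excess area will not decide topology. That estimate is thinly supported, so all ranges will be recomputed for this site.

Symmetric closed, distorted closed, and open candidates will be optimized by QM/MM with alternative terminal protonation and hydrogen bonding.

The two primary criteria will be Fe–Fe distance and iron equivalence. EXAFS distances around 2.8–3.0 Å will favor closed candidates, and those of at least 3.2 Å will favor open ones. Mössbauer simulations will combine both calculated isomer shifts with the observed quadrupole splitting. A single narrow doublet will weigh against distorted closure, while two doublets will be considered inconclusive.

Secondary criteria will be pre-edge shape, area kΣf, and mean energy Σ(fE)/Σf, where f is oscillator strength and E is transition energy. Identically treated references will fix k and the energy shift, with at least 10% area error allowed. Unless one candidate satisfies all criteria, topology will be reported as unresolved.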